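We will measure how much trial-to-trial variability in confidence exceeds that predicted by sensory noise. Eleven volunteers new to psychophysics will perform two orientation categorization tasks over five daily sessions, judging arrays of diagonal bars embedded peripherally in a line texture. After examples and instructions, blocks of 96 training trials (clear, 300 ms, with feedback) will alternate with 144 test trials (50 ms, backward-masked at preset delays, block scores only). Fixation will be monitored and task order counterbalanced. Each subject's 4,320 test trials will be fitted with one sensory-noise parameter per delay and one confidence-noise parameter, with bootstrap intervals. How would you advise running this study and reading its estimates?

The confidence-noise parameter responds to any variation in ratings that the sensory model leaves unexplained. Its meaning therefore depends on whether one noise value per delay can describe all five days.

Here that is doubtful. Peripheral, backward-masked arrays of diagonal bars in a line texture are a classic stimulus for perceptual learning. Novices improve markedly, especially between early daily sessions, and the delay needed for a given accuracy can fall by roughly half. A preset delay may be near chance on day one and easy by day five. Clear training trials teach the categories without exhausting this learning, and counterbalancing does not remove it. Drift of a few percent would be tolerable, but the likely change rivals the differences between delays.

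Consider an observer with no confidence noise at all. As sensitivity improves and rating criteria move, the same stimulus draws low ratings early and high ratings later. The pooled model has only its confidence-noise term to absorb that extra spread, so it can return a positive estimate. Bootstrapping would merely put a tight interval around the biased value.

The pooled estimate will probably overstate trial-to-trial confidence noise and should not be reported as such. It is better to pretrain with masked stimuli at the test locations until thresholds plateau, then set delays individually. If five sessions are the limit, sensory noise and criteria should vary by session and task, using a smooth learning curve across the 864 daily trials. Only confidence noise exceeding that recovered from simulated learners who have none should count as excess variability.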